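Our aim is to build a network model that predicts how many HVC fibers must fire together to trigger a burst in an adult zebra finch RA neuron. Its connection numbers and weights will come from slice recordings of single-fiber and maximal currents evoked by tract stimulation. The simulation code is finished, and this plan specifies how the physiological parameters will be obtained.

We will slice each hemisphere on an incline of about 26°, medial face glued and dorsal side down. Although HVC and RA are similarly lateral, their axons can exit a straight parasagittal section, which would leave our model with too few connections. Because the angle is provisional, we will first compare inclined and flat hemispheres, choosing the plane with greater maximal currents at similar single-fiber amplitudes. Convergence, calculated as maximal current divided by mean adult single-fiber current, will enter the model as a lower bound, and simulations will also cover higher values.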